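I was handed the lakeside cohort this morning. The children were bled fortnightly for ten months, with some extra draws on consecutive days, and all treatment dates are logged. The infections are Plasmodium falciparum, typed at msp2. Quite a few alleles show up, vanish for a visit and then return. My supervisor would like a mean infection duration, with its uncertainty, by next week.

Do those returning alleles need anything special? They would if the parasite could relapse. With vivax typed at a single marker, the fit can chop a long infection into short ones connected by same-genotype relapses, and I would then offer the mean only as a likely minimum. But this is falciparum, which has no hypnozoites. My model will contain no relapse process to do the chopping. A gap is a missed detection or, less often, clearance followed by a new bite carrying that allele, and the standard model covers both.

So I'll do the usual job. I need an acquisition rate for each allele, a per-sample detection probability, and Weibull durations with scale d/Γ(1+1/k), where d is the mean and k the shape. The consecutive-day draws will set my detection prior, with 0.7 as a rough starting point. I'll sample the hidden start and end times alongside the parameters by MCMC, accounting for treatment and its protective tail.

My routine recovery simulation should flag low detectability or small k, either of which can shorten the estimate. Otherwise, I'll send the posterior mean and credible interval as they stand.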